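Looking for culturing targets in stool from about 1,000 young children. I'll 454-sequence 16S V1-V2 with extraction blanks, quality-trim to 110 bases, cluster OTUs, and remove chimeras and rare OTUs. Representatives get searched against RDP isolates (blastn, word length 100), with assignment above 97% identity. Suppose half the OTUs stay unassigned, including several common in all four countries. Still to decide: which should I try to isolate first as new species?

Before ranking anything, I need to work out what unassigned means here. With a word length of 100, blastn needs 100 consecutive identical bases before it starts an alignment. In a 110-base read, a single mismatch anywhere from position 11 to 100 removes every possible seed. That is 90 of 110 positions, so about 82% of evenly distributed single differences would give no hit, despite 99.1% identity. Nearly all reads with two or three differences would also fail, although they clear 97%.

The effective requirement is therefore an almost perfect match. Ordinary strain variation, differences among 16S copies and 454 homopolymer errors readily produce one or two differences in this region. Abundant representatives are often error-free, and some will match an isolate exactly, but the effect could still explain much of the unassigned half. Occurrence in all four countries does not rescue them, since common variants of known species and systematic sequencing errors would also recur everywhere.

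I also wonder about true absence from the database. RDP isolates do not cover everything that has been cultured, and 110 bases resolve species poorly. Some real novelty is plausible in children's stool, but this search cannot separate it from familiar organisms.

I would not choose any isolation target from the present list. I would rerun the representatives with a word length of about 11, allowing gaps and requiring nearly full query coverage, against current type-strain, cultured-isolate and genome collections. I expect many, including some of the widespread OTUs, to match known species. Among those still well below 97% to any cultured organism, I would start with the most prevalent and abundant that are absent from blanks. I would confirm them with near-full-length 16S, then culture from the richest suitably preserved samples under conditions suited to their nearest relatives.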